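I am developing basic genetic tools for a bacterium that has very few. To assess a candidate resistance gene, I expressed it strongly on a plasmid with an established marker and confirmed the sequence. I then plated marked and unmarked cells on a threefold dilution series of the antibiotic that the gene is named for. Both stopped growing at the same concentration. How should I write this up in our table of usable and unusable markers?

Record failure for that drug on agar at those doses, and leave the gene's verdict open, because protection can differ between related drugs and between media. First titrate the other drugs it should counter, such as carbenicillin for ampR, then repeat every drug in broth. Use close steps, such as 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, since threefold jumps can miss a narrow window. Look for doses that fully stop unmarked cells while marked cells grow, and confirm them with fresh, plasmid-verified transformants beside a no-DNA control.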